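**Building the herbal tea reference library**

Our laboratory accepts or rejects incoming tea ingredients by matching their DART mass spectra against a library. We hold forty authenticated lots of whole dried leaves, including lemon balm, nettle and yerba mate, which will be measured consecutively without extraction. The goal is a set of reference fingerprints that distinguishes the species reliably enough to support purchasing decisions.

1. Wearing gloves, fold a 7 cm cellulose filter paper in half twice and put 10 mg of leaf in the cone's tip. Leaves held bare in forceps can scorch and shed into the inlet, contaminating later fingerprints.
2. Clamp the cone shut with its tip on the gas axis. Paper retains solids while passing desorbed compounds.
3. Start with helium at 350 °C for 30 seconds in positive mode. Check minor ions, because paper can weaken them.
4. Run empty cones first and after strong samples, so background and carryover stay out of the library.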